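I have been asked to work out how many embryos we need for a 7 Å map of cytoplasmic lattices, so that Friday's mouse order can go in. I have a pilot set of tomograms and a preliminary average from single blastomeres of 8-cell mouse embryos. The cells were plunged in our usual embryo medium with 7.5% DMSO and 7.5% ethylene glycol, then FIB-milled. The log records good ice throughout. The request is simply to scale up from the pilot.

These tomograms come from electrons scattering slightly differently in protein and solvent, and alignment depends on that difference. Cryoprotectant narrows it. Our recipe suits 80 µm embryos, so these 35 µm cells received about three times what they need, which no ice check would reveal. Scaling up this pilot could waste mice.

I first need a pilot at 2.33% of each agent, which vitrifies such blastomeres reliably, whereas 1.75% is insufficient. I will aim to plunge within ten minutes of starting dissociation.

1. I will remove the zona with about 10 seconds in acidic Tyrode's, then wash five times in KSOM.
2. I will incubate in PBS with 0.5% trypsin and 1 mM EDTA for up to 2 minutes at 37°C.
3. After five brief washes in PBS with 4% BSA and 0.5 mM EDTA, I will dissociate there with a 50 µm pipette.
4. The cells get 3 minutes in KSOM with 1.75% of each agent, then 3 minutes with 2.33%.
5. I will deposit them in 2–3 µL of that solution on glow-discharged 200-mesh gold R2/2 grids, well apart because clusters vitrify poorly.
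6. I will blot for about 6 seconds at 25°C and 95% humidity, then plunge into ethane.

Our freezer may differ, so I will bracket that dose and keep the lowest that reliably gives vitreous lamellae. To check for damage, I will confirm that reaggregated cells form blastocysts and that our average matches an intact-cell map.

Then I can plot 1/d² against ln N, for resolution d and particle count N. The slope is 2/B, with smaller B meaning better data. Extrapolating to 7 Å and dividing the required particles by our yield per embryo gives the embryo count.

The gain from dose alone is unknown, so I will compare both pilots at matched thickness and defocus before promising savings.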